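## Nav1.9 produces two delayed currents

In HEK293 cells with β1/β2 subunits, repolarizing human Nav1.9 evokes a slow current that persists for at least a second, with or without fibroblast growth factor homologous factors (FHFs). All four A-type FHFs add a separate, early resurgent current. With FHF4A at −70 mV, it peaks in about 2 ms and decays with a time constant near 8 ms. Taking the largest current after the tail can therefore report resurgence where none exists.

The slow current's voltage dependence closely matches the overlap of activation and availability, so it probably reflects channels recovering and reopening there, although a distinct persistent gating mode remains possible. Either way, measure it separately.

## Measuring the early hump

1. From −120 mV, depolarize to +30 mV for 20 ms, then repolarize for 1 s to voltages from +10 to −100 mV.
2. Repeat without FHF or with FHF2B. Overlay normalized traces to locate the early hump that these controls lack, which is largest near −85 mV.
3. For a positive control, use 1 mM intracellular F2A or F4A. These N-terminal FHF peptides induce Nav1.9 resurgence, whereas 200 µM Navβ4 peptide does not.
4. Start measuring 4 ms into repolarization to avoid the tail, and stop before slow current develops. This timing is workable, but can miss the true peak and is not shown to outperform others.
5. Divide the largest inward current in that interval by the peak transient current at −30 mV.
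6. Subtract linear leak estimated where channels are closed. Do not subtract the slow current, which develops after the hump, or you would underestimate resurgence.
7. Report the slow current separately, measured after 990 ms.

## Checking another preparation

This pattern holds at room temperature with internal fluoride, but is not established otherwise. A small subset of rat sensory neurons shows a similar early current, whose FHF dependence is not established.

Under other conditions, run step 1 on test cells as well as controls, because A-type FHFs might enlarge the slow current. If either group develops sustained late current, separate the components. If all traces decay to baseline and stay there, use the usual peak after the tail. This check detects slow current, but not its cause.

## When a later peak is resurgent

In cell lines, Nav1.8 with A-type FHFs gives genuine resurgence that peaks later, decays and is absent from controls. Keep taking its peak after the tail. For Nav1.9, default to measuring early and reporting the slow current separately.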